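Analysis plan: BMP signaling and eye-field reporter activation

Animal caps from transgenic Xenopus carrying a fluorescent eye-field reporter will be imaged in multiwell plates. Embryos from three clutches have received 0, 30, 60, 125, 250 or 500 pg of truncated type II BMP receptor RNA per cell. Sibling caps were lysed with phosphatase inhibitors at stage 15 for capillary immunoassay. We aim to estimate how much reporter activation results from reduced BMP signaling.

Dose eligibility will be fixed before images are scored. Selecting the brightest group could credit BMP with a two-pathway effect, because the receptor can inhibit Activin/Nodal–Smad2 before BMP blockade is complete, and combined inhibition promotes retinal fate.

We will quantify phospho-Smad1/5/8 and phospho-Smad2 as (treated signal/loading control) ÷ (untreated signal/loading control), requiring stable total Smads. Phospho-Smad2 must be measurable in untreated caps and fall with 100 µM SB431542.

Only doses keeping phospho-Smad2 within control variation will be eligible, and the one with least phospho-Smad1/5/8 will be primary. If none qualifies, we will label the result dual inhibition. A confirmatory plate will compare control, receptor, SB431542 and their combination.

Published findings are mixed, so we will cross-check with 10–20 µM dorsomorphin, assaying both pathways. Reporter activity will not be equated with graft fate. Extension to other systems will require comparing eye-field expression and retina formation with and without Activin/Nodal inhibition, since prolonged dual treatment can lower eye-field transcripts in adherent human embryonic stem cells.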